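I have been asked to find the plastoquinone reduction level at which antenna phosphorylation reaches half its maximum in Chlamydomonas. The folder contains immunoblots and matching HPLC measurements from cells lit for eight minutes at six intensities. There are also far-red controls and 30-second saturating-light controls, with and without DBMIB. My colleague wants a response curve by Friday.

A hasty fit on an axis capped at 100% could pile distinct samples together and misplace the midpoint. Minutes of moderate light can reduce about two-thirds of total plastoquinone, against about half in the brief control, probably through exchange with stores. DBMIB agreement doesn't make that control a ceiling.

I'll fit phosphorylation against F = PQH₂/(PQ + PQH₂) and give the midpoint as a fraction of total plastoquinone. Then I'll add both references and the uncapped index, 100 × (F − F_ox)/(F_red − F_ox). Neither axis gives a literal thylakoid threshold, and I'll say so.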